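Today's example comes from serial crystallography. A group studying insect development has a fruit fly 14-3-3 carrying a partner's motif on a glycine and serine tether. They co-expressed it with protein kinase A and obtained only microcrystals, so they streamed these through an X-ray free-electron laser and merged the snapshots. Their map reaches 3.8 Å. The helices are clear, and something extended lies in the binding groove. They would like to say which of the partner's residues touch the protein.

You will be tempted to borrow the peptide from a solved complex. But first ask whether that density is the partner's site at all. The kinase can apparently phosphorylate a tether serine just ahead of the motif's arginines, and 14-3-3 can accept that stretch backwards. Changing the X-ray source does nothing about this, and these side chains are too blurred to warn you.

So begin from a residue you trust, the conserved C-terminal tryptophan. Find it in every neighboring subunit, including symmetry mates. List the tail's serines and threonines, and allow each at most 3.5 Å of reach per residue from that tryptophan. Discard those that cannot reach the pocket, but keep later ones, because chains loop.

Now comes the decisive part. In a map calculated without peptide, walk along the connection and count residues. If a continuous path arrives too soon for the motif, suspect the tether. Refine the surviving candidates in both directions, identically, and compare omit density groove by groove. If they tie, say so.

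We have little evidence on how common this is. You can check by rebuilding the tether without serine or threonine and seeing whether the density changes. Better still, design it that way from the start.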